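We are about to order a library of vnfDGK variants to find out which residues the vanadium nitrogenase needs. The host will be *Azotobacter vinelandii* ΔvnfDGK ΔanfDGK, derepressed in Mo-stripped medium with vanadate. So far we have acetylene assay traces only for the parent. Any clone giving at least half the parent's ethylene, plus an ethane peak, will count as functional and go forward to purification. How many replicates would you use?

Settle the host first, because even your empty-vector control could pass both criteria. Under these conditions the double deletion can produce as much ethylene as the parent, with the same ethane share of about 0.6%. It makes plenty of NifDK and retains the genes for building FeV-co, which that protein plausibly takes up. Replication will not stop dead variants from looking functional.

Before ordering, compare the empty host, the parent and a host with nifDGK-independent activity excluded as now but with nifDK also deleted. Passage each at least three times on ammonium without Mo, wash, and derepress at OD600 0.3 for about eight hours. Set the detector range for parent-level output, and check that ethane at 0.3% of ethylene is measurable. Confirm genotypes by PCR and probe for NifDK, VnfK and VnfG.

Use the triple deletion if its signal approaches cell-free blanks and wild-type vnfDGK restores activity. The separation and scatter of those two controls will then set your threshold and replicate number.

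This background activity has limited documentation and its mechanism is unproven, so let your pilot decide.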